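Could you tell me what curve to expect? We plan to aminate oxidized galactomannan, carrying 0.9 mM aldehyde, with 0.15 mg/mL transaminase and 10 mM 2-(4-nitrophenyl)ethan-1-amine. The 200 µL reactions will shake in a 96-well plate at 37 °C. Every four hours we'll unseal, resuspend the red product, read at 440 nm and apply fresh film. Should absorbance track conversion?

You would be measuring a solid as though it were a dissolved dye. Suspended grains block and deflect light according to how they clump, and any that stick to a disposable surface leave with it. Your wells should turn red and opaque, with errors whose size and direction I can't predict. Any colour on the discarded seals will also lower later readings, and could suggest a plateau too early.

Happily, this precipitate forms a transparent, measurable coat on adhesive. Seal once with optically clear PCR film, read a baseline, and shake upside down at 600 rpm with the liquid touching the adhesive. Every four hours, turn the plate upright and average nine positions per well at 440 nm through that same film. Include 0.1–1.0 mM pyruvate standards, allowing about 24 hours for completion. After each reading, invert the plate again without resuspending anything or changing the seal.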